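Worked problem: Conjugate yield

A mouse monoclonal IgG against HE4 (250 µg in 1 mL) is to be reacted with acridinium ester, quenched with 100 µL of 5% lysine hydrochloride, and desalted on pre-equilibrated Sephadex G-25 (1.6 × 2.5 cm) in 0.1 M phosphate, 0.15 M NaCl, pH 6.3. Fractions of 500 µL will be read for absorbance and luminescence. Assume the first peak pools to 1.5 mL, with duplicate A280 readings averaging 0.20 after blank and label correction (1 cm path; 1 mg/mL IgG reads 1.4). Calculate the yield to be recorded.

The elution buffer contains no carrier protein, which allows the corrected A280 to be read as antibody alone. It also means that a little IgG may stick to the column and tubes. Such losses matter most when only a few micrograms are handled, whereas here 250 µg passes briefly through a hydrophilic gel, with 0.15 M salt suppressing ionic binding. In any case, the yield is measured from what reaches the pool, so anything adsorbed is already counted as lost and needs no correction.

First, convert absorbance to concentration. The blank and label contributions have already been removed, and the path is 1 cm:

Concentration = 0.20 ÷ 1.4 = 0.143 mg/mL.

Next, multiply by the pooled volume:

Recovered antibody = 0.143 mg/mL × 1.5 mL ≈ 0.214 mg, or 214 µg.

Finally, compare this with the starting mass:

Yield = (214 ÷ 250) × 100 ≈ 86%.

The first peak is the correct one to use because IgG is excluded from G-25 and emerges ahead of lysine and free label. The 100 µL of quench adds no antibody and does not enter the calculation. The missing 36 µg or so is an ordinary loss for transfers and the uncollected edges of a desalting peak.

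**Record about 214 µg of conjugate, expressed as IgG, in 1.5 mL at 0.14 mg/mL, for a yield of 86%.**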